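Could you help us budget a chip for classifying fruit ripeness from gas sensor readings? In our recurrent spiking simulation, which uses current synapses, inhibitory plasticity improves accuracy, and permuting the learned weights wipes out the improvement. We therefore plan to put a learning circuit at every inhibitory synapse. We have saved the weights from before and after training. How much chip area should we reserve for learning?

Before reserving any, find out whether one adjustable inhibitory gain would do. Permutation can strip inhibition from the neurons that need it most, so your network could fail that test even if fixed random wiring can handle the task.

Calculate g, the mean inhibitory charge per spike divided by the mean excitatory charge per spike, before and after training. Generate a new network from your starting weight distribution, scale its inhibition by g_after/g_before, and never let its synapses learn. Feed it the same sensor readings. Confirm that its rates, interval variability, correlations and principal component variances resemble the trained model's, tuning g on those measures if necessary.

Now fit separate readouts and compute F = (trained − new)/(trained − initial) from held-out accuracy over several seeds. If F is near zero, budget for fixed random synapses, a global gain and a trainable readout. If a clear gap survives with similar dynamics, individually learned weights may earn their area.

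Balance can supply almost all the benefit, but support for that comes from an easy task. Include your subtlest ripeness distinctions before committing to silicon.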